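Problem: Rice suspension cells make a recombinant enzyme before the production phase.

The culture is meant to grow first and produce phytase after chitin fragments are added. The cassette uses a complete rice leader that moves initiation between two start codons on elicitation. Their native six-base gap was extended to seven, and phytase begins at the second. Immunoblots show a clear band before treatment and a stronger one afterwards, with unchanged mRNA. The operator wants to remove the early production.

Likely cause: Resting ribosomes are scanning through the first start. Moving that start out of frame does not make it capture any more of them.

Remedy: Strengthen and space the first start in the same construct, since one change may only dim the band. Replace the bases just before it with a strong Kozak context suited to rice, including a purine at −3. Insert a 15-nucleotide spacer, such as five histidine codons, to bring the gap from seven to 22 and preserve the frameshift. Leave the remaining leader intact. Avoid introducing another start, or a stop in the first start's frame ahead of phytase. A stronger first start can still be bypassed upon elicitation, even with the native coding region gone.

Verification: The design derives from one leader and may not carry over to rice. Blot mock and elicited cultures alongside the old cassette, each single modification and in-frame controls, and recheck mRNA. Tune the spacer by three bases at a time and adjust the context if needed. Preserve any upstream reading frame or downstream hairpin that your leader is known to require.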